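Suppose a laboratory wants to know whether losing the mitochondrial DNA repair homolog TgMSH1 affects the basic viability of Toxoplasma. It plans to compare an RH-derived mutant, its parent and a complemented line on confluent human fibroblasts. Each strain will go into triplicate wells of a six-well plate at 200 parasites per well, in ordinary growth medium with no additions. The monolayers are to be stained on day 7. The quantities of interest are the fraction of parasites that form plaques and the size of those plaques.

The length of a plaque assay should suit the conditions under which the parasites grow. With this mutant and its parent, a week is too short in atovaquone and certain other mitochondrial inhibitors. Treated wells of both strains are empty at days 5–7, and the mutant's severalfold survival advantage becomes visible when incubation continues to about day 12.

The present experiment uses medium with no additions. Without drug, these strains form large plaques within 5–7 days, so the customary schedule applies. Waiting longer would let neighboring plaques merge and make both counting and sizing harder.

The procedure is as follows.

1. Harvest all three lines from cultures at a similar stage and count them in the same way. An error in the inoculum passes directly into the estimate of viability.
2. Add 200 parasites to each well, using the same batch of fibroblasts throughout, and spread them evenly.
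3. Leave the plates undisturbed in the incubator. Movement can scatter released parasites and seed satellite plaques.
4. On day 7, remove the medium, rinse gently and fix every well with 100% methanol.
5. Stain with crystal violet, wash and dry.
6. Count the plaques, and calculate plating efficiency as 100 × plaques / parasites added. Measure the areas of well-separated plaques from calibrated images.
7. Repeat with independent parasite preparations, since wells seeded from one suspension share its counting error.

Plaque number reflects how many parasites establish a productive infection, while area reflects growth over successive rounds of invasion, replication and exit. A defect can be attributed to the loss of TgMSH1 if it appears consistently in the mutant and is corrected in the complemented line. The laboratory should fix on day 7 as planned and compare the three strains on both measures.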